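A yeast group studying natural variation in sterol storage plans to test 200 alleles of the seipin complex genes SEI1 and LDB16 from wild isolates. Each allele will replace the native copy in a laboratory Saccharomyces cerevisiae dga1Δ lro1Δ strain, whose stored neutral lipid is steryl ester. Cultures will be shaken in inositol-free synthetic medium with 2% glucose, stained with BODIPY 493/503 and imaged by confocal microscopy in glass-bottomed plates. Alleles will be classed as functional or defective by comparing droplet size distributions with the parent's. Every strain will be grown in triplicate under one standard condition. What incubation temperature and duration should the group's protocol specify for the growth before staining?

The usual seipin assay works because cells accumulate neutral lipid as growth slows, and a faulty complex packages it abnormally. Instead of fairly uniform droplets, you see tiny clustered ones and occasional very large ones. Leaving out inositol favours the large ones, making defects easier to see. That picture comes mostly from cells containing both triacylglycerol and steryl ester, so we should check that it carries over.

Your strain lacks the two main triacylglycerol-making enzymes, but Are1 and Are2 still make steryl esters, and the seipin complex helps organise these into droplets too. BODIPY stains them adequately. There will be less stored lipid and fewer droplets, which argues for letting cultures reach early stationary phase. As ester accumulates in the endoplasmic reticulum, it gathers into lenses that bud off as droplets. A faulty complex distributes it unevenly, but an oversized droplet can form only if there is material to fill it. Will stationary phase alone supply enough? If it does not, parent and mutant will both show a few small spots, and sharing a background will not rescue the comparison.

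The severity and the remedy were not predictable from that picture; both are experimental findings, so far on limited evidence. At 30 °C, even complete seipin loss tends to look mild. At 37 °C, the cells store more ester, make more droplets and show a pronounced defect within about a day. Extra ester may not be the whole explanation, because heat also alters membrane lipids. A small comparison of parent and deletion strain at the two temperatures would reveal the gain.

Specify 37 °C for 24 hours with shaking, starting at an OD600 of about 0.1, because ordinary temperature risks passing defective alleles as functional. Run sei1Δ and ldb16Δ controls alongside, and accept functional calls only when those look clearly abnormal.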